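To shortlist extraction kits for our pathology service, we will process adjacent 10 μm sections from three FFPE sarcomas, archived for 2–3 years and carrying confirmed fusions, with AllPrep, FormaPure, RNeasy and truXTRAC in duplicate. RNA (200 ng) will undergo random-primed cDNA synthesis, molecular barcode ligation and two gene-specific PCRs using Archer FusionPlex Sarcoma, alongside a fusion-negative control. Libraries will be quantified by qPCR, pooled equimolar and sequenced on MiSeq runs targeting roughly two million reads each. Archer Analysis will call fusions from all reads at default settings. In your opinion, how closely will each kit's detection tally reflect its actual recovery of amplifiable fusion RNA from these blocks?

A fusion call depends on how many distinct junction-spanning molecules survive extraction, reverse transcription and ligation, and whether sequencing finds them.

Unequal depth could favour some kits because all reads are analysed. However, qPCR-based pooling usually holds libraries within roughly twofold, and two million reads per library on this small panel should sample most FFPE-derived molecules repeatedly. Barcodes collapse the duplicates, so extra reads add little evidence. Losing a well-supported call would take a severe shortfall, roughly tenfold, which would be obvious in the read counts.

Handling also does more than release RNA. Heat reverses formaldehyde adducts but fragments RNA, sonication can shear it, beads and columns select by size, and residual wax, guanidine or ethanol can inhibit enzymes. These effects belong to each kit's real performance, while adjacent sections keep tumour content similar.

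The remaining limit is resolution. Each kit gets six yes-or-no results at fixed input, so kits comfortably above the calling threshold will tie, and total yield is not scored. That limits fine ranking but is unlikely to put a poor kit above a good one.

The tally should therefore be a fair, though coarse, reflection of amplifiable fusion RNA per 200 ng, and adequate for shortlisting. Most libraries should yield the known fusion, and repeated misses in a block that other kits call will most likely reflect poorer RNA rather than depth. Ties or one-call differences can be resolved using unique fusion-supporting reads, unique start sites and yield per section.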